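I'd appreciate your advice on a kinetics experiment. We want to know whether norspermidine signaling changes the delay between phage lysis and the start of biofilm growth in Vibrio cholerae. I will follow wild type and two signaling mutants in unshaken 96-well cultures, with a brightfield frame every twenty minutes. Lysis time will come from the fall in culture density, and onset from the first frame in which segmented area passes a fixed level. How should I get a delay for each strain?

Establish what is being segmented before you subtract any times. Norspermidine-signaling mutants of V. cholerae form aggregates in response to at least one lytic phage, while wild type lyses without doing so. Cells unable to make the matrix polysaccharide VPS form them too. If your masks admit these objects, a mutant's "onset" could mark clumping.

1. Image phage-treated ∆vpsL and wild type for the entire time course, since a final frame cannot tell you what was counted earlier.
2. Normalize local contrast, threshold, and inspect the masks. If ∆vpsL stays close to zero relative to wild type, leave the pipeline alone.
3. Otherwise, set an upper object area between its aggregates and wild-type biofilms, and use it on every well and frame. Move to matrix labeling if no cutoff works throughout.
4. Calculate each well's delay as onset time minus lysis time. Record wells that never cross your level as having no onset during the run.

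Compare the mutants' delays only when ∆vpsL stays below the onset level and wild type still crosses it.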